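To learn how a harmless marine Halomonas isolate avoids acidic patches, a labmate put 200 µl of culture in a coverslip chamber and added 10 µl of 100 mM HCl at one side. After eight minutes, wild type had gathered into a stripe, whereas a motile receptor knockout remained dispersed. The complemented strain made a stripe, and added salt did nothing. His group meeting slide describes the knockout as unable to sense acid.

That slide could label a fully responsive strain as acid-blind. The dose mixes to 4.8 mM, potentially acidifying everything, so the missing stripe may reflect behavior at low background pH. His controls would look identical either way.

He should measure the final pH and retest with a microneedle releasing 25–100 mM HCl at roughly 0.4 picoliters per minute into 270 µl. With bulk pH steady, he can film whether cells leave the tip during the first 10–30 seconds. If the knockout flees, it senses acid. Deleting receptors in combination can then reveal overlapping sensors.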